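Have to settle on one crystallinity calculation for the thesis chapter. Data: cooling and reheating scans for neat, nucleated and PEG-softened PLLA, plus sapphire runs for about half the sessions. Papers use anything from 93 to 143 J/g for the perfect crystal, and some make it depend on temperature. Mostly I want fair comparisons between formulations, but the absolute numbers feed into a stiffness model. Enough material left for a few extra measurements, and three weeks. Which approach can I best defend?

I'd use net enthalpy with one fixed reference, checked by X-ray diffraction. This treats every session alike, with or without sapphire.

1. Subtract all heating exotherms from the melting enthalpy, using one baseline rule and excluding PEG melting.
2. Divide by the PLLA mass fraction and 93 J/g, the commonest convention, and report raw enthalpies too.
3. Measure four or five samples spanning your crystallinity range by both diffraction and DSC to anchor the absolute scale.
4. Run the stiffness model with both 93 and 143 J/g, since the latter lowers crystallinities by 35%.

A temperature-dependent reference is more rigorous when crystallisation temperatures differ widely, so use it on your sapphire sessions to check that close rankings hold. It depends on crystal form, so assign forms separately for cooling and reheating. With around 15% PEG, cooling can give α even below 100 °C, while a pre-melting exotherm may reflect α′ grown during reheating. Wrongly assuming α′ inflates crystallinity by a factor of about 1.3. Blends may differ, so check a cooled one by diffraction.

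For the model, use first heats of the mechanical specimens, because melting erases their processing history.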